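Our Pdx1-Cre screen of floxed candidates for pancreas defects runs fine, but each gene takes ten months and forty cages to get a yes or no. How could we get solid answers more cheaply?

I would screen by CRISPR in founder embryos and save floxed mice for the hits. Most of your ten months goes on breeding, which this skips. Assuming the defects are visible by birth, expect an answer in two to three months with a few recipient cages per gene.

1. Triage first. Check pancreatic single-cell data for expression and paralogs, and IMPC and MGI for existing phenotypes and early lethality.

2. Have your core electroporate 60 to 100 zygotes with Cas9 protein and two or three guides against early, shared coding exons. Get a quote first, since this is the main cost. Pilot with Pdx1 as a positive control and Tyr as a negative.

3. Collect at E18.5, aiming for eight to ten highly edited embryos. Photograph the gut and pancreas, then stain for insulin, glucagon, amylase and Sox9, and score blind against body size.

4. Sequence the target sites in every embryo, because mosaicism and in-frame alleles cause false negatives. Accept a no only from embryos with roughly 90% or more disruptive alleles, and repeat hits with independent guides.

5. Confirm hits with Pdx1-Cre, since founder editing cannot show that the requirement is pancreatic.

Genes that kill embryos early need the conditional route, or CRISPR in pancreatic progenitor organoids if growth or differentiation is your readout. For adult phenotypes, consider delivering guides by AAV to Pdx1-Cre mice carrying Cre-dependent Cas9, though transduction is partial and suits cell-level readouts better than glucose tolerance.

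For floxed lines you already hold, cross Cre-positive flox/+ males to flox/flox females, which gives one quarter mutants, and score embryos from timed matings. Three or four litters will reveal a strong defect, and six to eight cages per gene should do. Share one Cre colony, check for germline deletion, and verify near-complete loss of the floxed exon in pancreatic epithelium before trusting a negative, as Pdx1-Cre can be mosaic. Until then, record it as "no defect detected with Pdx1-Cre". If a strong hit fails to confirm, a second driver such as Ptf1a-Cre may reveal it. That won't help with every allele, so check deletion before paying for the cross.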